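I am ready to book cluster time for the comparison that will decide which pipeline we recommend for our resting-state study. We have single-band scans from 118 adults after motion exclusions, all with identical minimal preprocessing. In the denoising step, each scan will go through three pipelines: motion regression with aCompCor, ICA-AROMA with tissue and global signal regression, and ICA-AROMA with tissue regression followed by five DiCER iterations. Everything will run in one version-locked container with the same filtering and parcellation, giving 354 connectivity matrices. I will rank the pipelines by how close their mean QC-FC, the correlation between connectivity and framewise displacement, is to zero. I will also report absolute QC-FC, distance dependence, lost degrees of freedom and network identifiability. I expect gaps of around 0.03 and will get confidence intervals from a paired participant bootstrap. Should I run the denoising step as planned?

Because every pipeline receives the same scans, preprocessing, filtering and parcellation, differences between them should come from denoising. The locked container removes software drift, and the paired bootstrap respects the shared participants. Neither tells you how much the denoising itself varies. Two of your pipelines begin with a randomly initialised ICA, so one output per scan is a single draw from many possible results. One might expect 118 scans to smooth that out, but experimental results, though still sparse, suggest otherwise. Reruns on identical data can move mean QC-FC by two or more times your expected 0.03, with the wider swings when DiCER follows. The amount depends on the dataset, so you need to measure your own. Locking the seed would make a chance ranking repeatable without making it reliable.

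I would not run the step as planned. Run aCompCor once, but repeat ICA-AROMA about ten times per scan with different seeds, checking on one scan beforehand that the components really change. Take each repetition through all the remaining steps of both pipelines, including fresh tissue signals and DiCER regressors.

Report the mean and range of each benchmark across repetitions, and use the participant bootstrap on the run-averaged gaps. The range matters for your recommendation, because anyone who later runs the chosen pipeline once will face that whole spread.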